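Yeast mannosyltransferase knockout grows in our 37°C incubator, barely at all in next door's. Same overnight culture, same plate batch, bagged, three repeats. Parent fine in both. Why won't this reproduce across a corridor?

Next door's incubator probably runs warmer. Mannosyltransferase mutants often have weakened walls and a sharp temperature cutoff, so one degree can stop them while the parent grows happily.

1. Put the same calibrated probe, good to ±0.2°C, in water at each plate position, ideally logging overnight to catch cycling and door openings. Yours may be the one running cool.
2. Spot dilutions of both strains at measured temperatures of 35, 36, 37, 38 and 39°C, with and without 1 M sorbitol. A steep decline rescued by sorbitol supports a temperature-sensitive wall defect.
3. If temperatures match, check whether theirs supplies CO2, which penetrates bags and can shift pH, and retry with buffered plates or without gas.

Then standardize on one shelf, keep stacks low so plates warm evenly, and report the measured temperature. If the strain is headed for mice, the cutoff matters there too, since they approach 38°C nightly and heat alone could attenuate it.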